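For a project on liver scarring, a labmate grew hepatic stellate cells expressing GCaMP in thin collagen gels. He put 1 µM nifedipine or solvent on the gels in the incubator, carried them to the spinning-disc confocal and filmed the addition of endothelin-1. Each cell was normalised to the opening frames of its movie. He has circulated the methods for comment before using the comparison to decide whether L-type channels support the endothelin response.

The movies start too late to decide this. In some non-excitable cells, nifedipine is itself a Ca²⁺ stimulus. If that happened here, the opening frames were already bright, and dividing by them understates the endothelin response. Even a rise that ended in the incubator could have left stores depleted. Whether these stellate cells react that way is an open question that he can test directly.

I recommend that he first challenge gels with 50 mM KCl, swapped for equimolar NaCl, followed by endothelin. Cells that respond only to endothelin probably use another route.

If depolarisation does evoke entry, he should film fresh gels for two minutes before treatment and through the entire wash-in, allowing at least five to ten minutes and protecting the drug from stray light. He should plot background-corrected (F − F₀)/F₀, taking F₀ from the pre-drug frames.

An increase beyond solvent and noise cannot be subtracted away, and he would need a structurally different blocker, also filmed alone. With a flat trace, he can add endothelin. The claim holds if that quiet blocker reduces both potassium and endothelin responses across replicate gels.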